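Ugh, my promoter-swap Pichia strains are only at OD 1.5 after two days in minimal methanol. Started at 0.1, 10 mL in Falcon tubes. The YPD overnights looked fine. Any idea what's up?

My bet is too little oxygen. Methanol growth needs a lot, and 10 mL in a Falcon tube aerates poorly, even if YPD overnights look fine. These are the causes I'd consider, in order:

1. The tubes are limiting aeration. Use 20 to 25 mL in a 250 mL baffled flask with a breathable closure, at 250 rpm and 28 to 30°C.

2. The methanol ran low. A single 0.5% dose supports only modest growth and some evaporates, so add 0.5% daily.

3. The medium is limiting. Unbuffered YNB acidifies, so check the spent pH and use 100 mM potassium phosphate at pH 6. Include 0.4 mg/L biotin, plus 40 mg/L histidine if the strains are his4.

4. The swap itself slows growth. This moves up the list if you changed the promoter of a methanol pathway gene or regulator. For example, replacing the methanol-induced activator gene MIT1 with one GAP-driven copy can supply too little, so you'd need a second copy or the native promoter. Your background may also simply be MutS.

To sort these out, run the parent and swaps in both tubes and flasks, using washed cells at OD 0.1 in buffered, fed medium. Read twice daily, resuspending well and diluting below OD 0.5. If everything takes off only in flasks, it was aeration, and if the tubes recover too, it was feeding or medium. If only the swaps lag, check them on minimal glucose and confirm with independent clones, because you may have a real phenotype.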